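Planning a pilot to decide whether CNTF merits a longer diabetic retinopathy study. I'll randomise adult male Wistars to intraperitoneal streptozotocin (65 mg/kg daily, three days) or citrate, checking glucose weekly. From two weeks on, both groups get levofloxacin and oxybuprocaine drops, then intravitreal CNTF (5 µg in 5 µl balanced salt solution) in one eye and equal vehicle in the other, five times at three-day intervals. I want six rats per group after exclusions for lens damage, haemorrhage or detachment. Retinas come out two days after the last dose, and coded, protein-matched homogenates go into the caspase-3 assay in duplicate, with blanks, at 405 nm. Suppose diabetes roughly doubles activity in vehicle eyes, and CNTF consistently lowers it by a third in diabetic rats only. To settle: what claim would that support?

Let's start with what 405 nm sees: yellow p-nitroaniline released by caspase-3 and related enzymes, especially caspase-7. Haemoglobin and turbidity also register, so could leaky diabetic retinas supply the signal? If normal is 1, diabetes gives 2 and CNTF about 1.3. Background would have to account for a third of the diabetic reading and disappear selectively with CNTF. With haemorrhagic eyes excluded and protein matched, that is unlikely, and making our blanks include lysate without substrate covers it.

Five punctures could themselves raise caspase activity. But every eye gets the same injections and drops, so with inactive CNTF we would expect fellow eyes to match. Injury may lift the baseline, but it wouldn't consistently favour the CNTF eye.

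Our practical risk is the streptozotocin. A single 65 mg/kg dose normally makes adult Wistars diabetic, and three risk severe illness and deaths. We should check that schedule with the vet and use one dose unless it is locally validated. Losses would threaten our six per group, although they wouldn't create a difference between fellow eyes.

We could claim that repeated intravitreal CNTF lowers retinal caspase-3-like activity by about a third relative to vehicle in early streptozotocin diabetes, removing roughly two-thirds of the diabetes-associated excess, with no detected effect in non-diabetic rats. That is consistent with reduced apoptosis and justifies the longer study, where we would test which cells survive and whether retinal function and vessels benefit.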